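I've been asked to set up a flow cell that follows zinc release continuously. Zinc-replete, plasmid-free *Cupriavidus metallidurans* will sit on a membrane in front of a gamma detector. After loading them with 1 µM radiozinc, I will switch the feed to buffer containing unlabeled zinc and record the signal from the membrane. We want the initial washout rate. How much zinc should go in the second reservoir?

Most people would fill it with 1 mM zinc to flush the label out briskly. Yet in ordinary suspension assays in buffer, these same cells have an initial net tracer efflux about 40% slower at 1 mM than at 0.1 mM.

Why would more zinc slow it? Overload is the likely explanation, either hampering the cells or diluting the tracer within them. Zinc binding or precipitating outside the cytoplasm could be trapping label instead. I don't need to resolve that to choose a feed, since the choice rests on how label loss responds to dose.

A perfused membrane is a different arrangement, so I'll check that response on my rig. I'll spread one loaded batch over two matched membranes and perfuse them at equal flow, one with 1 mM zinc and one with 0.1 mM, still a hundred times the loading concentration. I'll divide each background-corrected trace by its starting signal and repeat with fresh batches.

My starting feed will be 0.1 mM. If the 1 mM traces consistently stay higher, I'll carry on with that lower feed and report net washout at 0.1 mM.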